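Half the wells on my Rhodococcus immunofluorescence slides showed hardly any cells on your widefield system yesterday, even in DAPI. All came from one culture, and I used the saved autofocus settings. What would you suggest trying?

My best bet is that the cells washed off during staining, but check focus first because you can do that on yesterday's slides. With one culture and DAPI missing too, the antibodies are unlikely to be responsible.

Turn autofocus off, focus on a good well, then move to a bad one and sweep about 20 µm either way in DAPI and phase contrast or DIC. Check the edges too.

- If the glass is bare or patchy, the cells detached, as waxy Rhodococcus readily does. Coat clean wells with 0.01% poly-L-lysine for 15 minutes, rinse and dry. Wash the cells free of medium and detergent, settle 10 to 20 µL at an OD600 of about 0.5 for 30 minutes, and fix in place with 4% formaldehyde for 15 minutes. Pipette washes gently from the edge.
- If cells appear in another plane, the saved autofocus is missing them. Reset its offset on your sample, or focus each well manually and take a short stack at 0.3 µm steps.
- If you see ghosts or debris, permeabilisation probably lysed them, so reduce any lysozyme treatment.

On the next run, glance at the wells after fixation, permeabilisation and the final wash to catch where cells disappear. If they still won't stay put, stain in suspension and mount on a 1% agarose pad.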